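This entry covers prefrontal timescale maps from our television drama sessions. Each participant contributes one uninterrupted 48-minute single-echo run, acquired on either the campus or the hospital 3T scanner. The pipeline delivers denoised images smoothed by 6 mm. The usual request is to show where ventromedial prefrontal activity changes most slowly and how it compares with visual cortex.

1. Divide each voxel's original mean by its temporal standard deviation to get its temporal signal-to-noise ratio (tSNR). Use the original because denoising removes the mean.
2. Fit a·exp(−bt) + c to autocorrelations spanning about 100 seconds, and record ln[a/(0.1 − c)]/b as the decay time. Flag c ≥ 0.1, since those curves never cross the threshold.
3. Plot decay against tSNR. Poor signal near the sinuses can imitate slow neural activity, so be ready for a correlation as strong as −0.7. Not every lab sees this, which is why we check.
4. Always regress out tSNR within each scanner's dataset and correlate the residual maps. This is the essential step, because raw maps can agree merely by sharing dropout. Even residual agreement may include anatomical artifacts.
5. Compare with visual cortex in the same people, repeating with tSNR-matched voxels. Emphasize the ordering, because prefrontal values in seconds can shift about twofold between acquisitions.
6. Rerun with other smoothing widths and filters, because the bias may depend on both. Note that filtering also discards slow neural signal.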